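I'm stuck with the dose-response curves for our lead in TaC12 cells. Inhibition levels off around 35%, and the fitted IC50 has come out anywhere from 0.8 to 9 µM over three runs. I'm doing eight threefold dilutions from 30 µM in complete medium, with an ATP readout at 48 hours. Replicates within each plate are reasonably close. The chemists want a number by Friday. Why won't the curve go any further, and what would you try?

ATP mainly measures the host cells, which can keep growing for days while parasite load falls. Your lead may spare them, act slowly or only arrest growth. Such shallow curves give unstable fits.

1. Repeat the series with DAPI, counting host cells and parasite nuclei per cell (at least 50 cells per dose) against DMSO and buparvaquone. If parasite counts fall further than ATP, fit those.
2. Compare 48, 72 and 96 hours, seeding fewer cells and including buparvaquone and a time-zero reading. Deepening inhibition suggests slow action or arrest. If buparvaquone also plateaus early, suspect the assay window.
3. Check the top doses for precipitate, since solubility can cap activity. Make the serial dilutions in DMSO before adding medium. If parasite counts also plateau with soluble compound, the partial effect is probably real.

For Friday, unless you have counts, report "host ATP IC50 not reached at 30 µM, about 35% maximum inhibition at 48 hours; antiparasitic activity not determined". Your fitted values are only midpoints of that partial effect.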